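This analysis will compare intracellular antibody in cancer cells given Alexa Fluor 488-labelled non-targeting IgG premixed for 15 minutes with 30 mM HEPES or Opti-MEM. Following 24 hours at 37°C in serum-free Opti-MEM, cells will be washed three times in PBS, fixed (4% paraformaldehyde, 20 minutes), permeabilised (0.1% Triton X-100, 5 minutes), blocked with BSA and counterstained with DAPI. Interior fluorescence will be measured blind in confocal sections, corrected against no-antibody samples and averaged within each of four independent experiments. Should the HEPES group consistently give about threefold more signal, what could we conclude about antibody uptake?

A consistent threefold increase would indicate that premixing in HEPES makes cells accumulate more antibody than premixing in Opti-MEM.

That reading could fail if antibody on the surface moved inside during fixation. This would require a large surface pool that survived washing, was greater in the HEPES group and remained mobile in fixative. Such redistribution is mainly a concern for small cationic peptides that coat membranes heavily. A non-targeting IgG should leave little on the surface after three washes, and paraformaldehyde tends to crosslink a 150 kDa protein where it sits before Triton opens the membrane. Any retained surface antibody should therefore appear as a rim, which interior confocal measurements exclude. Both groups are also processed identically, making fixation an implausible source of a threefold difference.

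The straightforward reading holds. We would conclude that HEPES premixing increases uptake, measured as about threefold more intracellular antibody label at 24 hours, and report the ratio with its confidence interval across the four experiments. This measure includes label in endosomes as well as any in the cytosol.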